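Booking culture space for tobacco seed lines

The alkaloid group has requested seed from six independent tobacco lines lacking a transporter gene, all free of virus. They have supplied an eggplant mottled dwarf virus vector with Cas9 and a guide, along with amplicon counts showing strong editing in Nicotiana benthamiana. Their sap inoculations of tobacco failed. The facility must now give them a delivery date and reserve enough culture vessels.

1. **Use tobacco as the rootstock under an N. benthamiana scion.** This gives roughly three times the editing of the reverse graft, although phloem flow toward shoots suggests otherwise. The advantage is thinly tested and unexplained, so verify editing before committing vessels.
2. **Join plants six to eight weeks old in insect-proof containment.** Decapitate the tobacco, split it about 1 cm, insert the scion wedge, and wrap. Retain leaves and buds to supply harvestable shoots.
3. **Heal before inoculating.** Allow seven days at 27°C and 80% humidity under continuous light so the union forms. Then use 25°C and 16-hour days.
4. **Rub fresh infected N. benthamiana sap onto two scion leaves and rinse.** The scion accepts infection readily. Its symptoms take about two weeks, and the tobacco's take two more.
5. **Sample young symptomatic rootstock leaves a week later.** Calculate indel reads over total reads for each homeolog to identify the best tissue.
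6. **Book for half the leaf editing frequency.** Infected cells seem to regenerate poorly, and only some edited plants lose every copy. Assuming one complete knockout in seven from well-edited leaves, six lines need 42 regenerants on average. Reserve room for 65.
7. **Regenerate without selection.** Give sterilized discs four to six weeks on Murashige and Skoog medium with 1 mg/L benzylaminopurine, then root for about three weeks without hormone.
8. **Genotype all copies and run RT-PCR for virus.** Only around a tenth of regenerants will be both edited and clean, so keep infected knockouts too.
9. **Self and test the progeny.** Seedlings should be virus-free, but confirm this and inheritance, since chimeric edits can be lost.

Quote about three to four months from grafting to rooted plants, plus time for seed production and progeny testing.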